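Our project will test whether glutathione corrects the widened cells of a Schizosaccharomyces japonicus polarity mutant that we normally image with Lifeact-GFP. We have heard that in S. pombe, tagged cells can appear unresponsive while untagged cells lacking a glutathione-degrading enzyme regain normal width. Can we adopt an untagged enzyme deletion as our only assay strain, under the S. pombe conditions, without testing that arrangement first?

We will measure untagged cells from the outset, but we must check the rest of the arrangement. The pattern is established for glutathione in S. pombe hob3∆ at 30°C, with dug1 deleted. Even there, the unchanged look of tagged cells could reflect either masking or a change missed without measurement. Another species and mutant may respond differently.

1. We will identify the dug1 counterpart and prepare untagged wild type, mutant, and mutant lacking the enzyme. Keeping both mutant backgrounds matters most, because in S. pombe narrowing requires the deletion. Each strain will have an untreated control, since the deletion may improve shape by itself.

2. We will measure growth over twofold glutathione dilutions from 10.7 mM. We will begin with 66 hours at 27°C and adapt the medium and timing to our species.

3. Imaging will start from the S. pombe conditions of liquid EMM2, with and without 1 mM glutathione, for 16 hours at 30°C, adjusted according to step 2. In three biological replicates, we will stain with calcofluor and separately score septal width, septum shape and staining intensity. Rescue will equal untreated width minus treated width within each strain.

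4. Tagged deletion cells will be grown alongside, with and without supplement, and measured identically. Untagged rescue minus tagged rescue, with a confidence interval, will estimate masking. If the reporter shifts the baseline or response, we will try phalloidin staining of untagged cells for actin.

5. Breakdown products will be tested in liquid and on agar beside a known auxotroph. We will not rule out nutrition from failure on agar alone.

We will choose a routine assay strain only after this comparison, and will accept a negative result only from measured untagged cells in both enzyme backgrounds.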